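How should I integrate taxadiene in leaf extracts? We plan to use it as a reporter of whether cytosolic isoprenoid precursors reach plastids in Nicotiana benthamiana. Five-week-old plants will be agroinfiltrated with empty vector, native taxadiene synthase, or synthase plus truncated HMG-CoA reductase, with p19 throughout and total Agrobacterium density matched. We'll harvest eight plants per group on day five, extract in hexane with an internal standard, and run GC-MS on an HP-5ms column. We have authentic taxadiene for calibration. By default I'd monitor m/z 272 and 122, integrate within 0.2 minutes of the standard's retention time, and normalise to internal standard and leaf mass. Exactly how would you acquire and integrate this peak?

We start with the ions. Taxadiene gives a strong fragment at m/z 122 and a weaker molecular ion at 272, so 122 should quantify and 272 should qualify. The synthase also makes a little of the 4(20) isomer, which elutes nearby, so a window of 0.2 minutes either side can locate our peak but should not set its integration limits.

Now we ask what else could raise that signal. Truncated HMG-CoA reductase floods the cytosolic pathway. Sterols and squalene elute much later and most sesquiterpenes earlier, but extra geranylgeranyl diphosphate could yield diterpene alcohols, which can lose water to give m/z 272. From memory, geranyllinalool elutes in the same general region. Empty vector would miss such an interferent, and none of our groups contains reductase alone. These acyclic compounds fragment quite differently from taxadiene, though, so full spectra should expose them.

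The harder problem is that the extra peak could be real taxadiene made in the wrong compartment. Native synthase carries a plastid transit peptide, but under strong expression with p19, some may remain in the cytosol, where the reductase is increasing substrate supply. Even a small active pool could matter if exchange into plastids is slow. We cannot say how large that pool is, and no integration method would distinguish its product.

We should acquire simultaneous scan (m/z 40 to 400) and SIM for 122, 272 and the internal standard. We integrate only the 122 peak matching authentic taxadiene, baseline to baseline, with a perpendicular drop at any shared valley, requiring a matching spectrum and an ion ratio within about 20% of the standard's. We then convert the internal-standard ratio through the calibration curve and divide by leaf mass.

That should measure taxadiene well, but reading an increase as plastid import remains a real risk. Before doing so, we should add synthase lacking its transit peptide, with and without reductase. If that responds strongly, cytosolic synthesis remains a live explanation and the native enzyme's increase cannot by itself establish import.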